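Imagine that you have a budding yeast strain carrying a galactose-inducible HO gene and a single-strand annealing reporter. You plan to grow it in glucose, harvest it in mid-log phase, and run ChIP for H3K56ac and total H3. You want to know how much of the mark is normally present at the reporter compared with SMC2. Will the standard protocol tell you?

A ChIP signal arises from whatever is on the DNA when you fix the cells. For an acetyl mark, that is the balance between what has arrived and what has been removed.

This matters when you cut such a reporter and ask whether new H3K56ac appears during repair. Sirtuin deacetylation keeps the mark from accumulating, and the ratio to H3 fails to rise even as histones return. For that question, you would sample closely with and without 25 mM nicotinamide and include an uncut locus.

But look at our culture. It is in glucose, so HO is repressed, and we are asking how much mark unperturbed cells carry. Normal deacetylation is part of the very quantity we want. Inhibiting it could change the answer.

So fix the untreated cells, shear the chromatin, save some input, and immunoprecipitate with each validated antibody. At both loci, calculate (H3K56ac IP/input)/(H3 IP/input), and compare the values across independent cultures. Use the standard protocol, and report those ratios as the relative steady-state levels.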